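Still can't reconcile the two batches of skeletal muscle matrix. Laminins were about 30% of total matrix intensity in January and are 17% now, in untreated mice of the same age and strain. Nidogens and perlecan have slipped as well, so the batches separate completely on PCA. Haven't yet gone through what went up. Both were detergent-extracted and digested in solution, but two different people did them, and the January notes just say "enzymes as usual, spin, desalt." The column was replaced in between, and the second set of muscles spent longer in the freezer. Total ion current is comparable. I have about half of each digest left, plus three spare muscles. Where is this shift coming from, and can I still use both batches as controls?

My best bet is that the two people digested or recovered different amounts of fibrillar collagen. Percentages are shares of a total, so extra collagen I would push laminins, nidogens and perlecan down together, even with a comparable total ion current.

Look first at what went up. Search both batches together with hydroxyproline allowed, then recalculate using basement membrane proteins alone.

- If collagens I and III rose while the ratios among laminins, nidogens and perlecan held, suspect digestion. Ask the January operator which enzymes were used, for how long, and whether the spin left a pellet. A semispecific search showing many collagen peptides starting with glycine at nontryptic sites would reveal collagenase in either batch.

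- If collagen I rose along with tendon proteins such as tenomodulin, fibromodulin and COMP, the dissections probably included different amounts of tendon or fascia. Agree on how to trim.

- If laminins and nidogens fell relative to collagen IV, with collagen I to IV steady, harsher extraction may have stripped them. Match the detergent strength, time and volume.

- If mainly collagen IV rose, the new batch may have dissolved more completely. Either batch could have had collagenase, since collagen IV can stay strong when the whole digest is kept, probably through its surviving NC1 domains. That is less certain in muscle, so compare NC1 peptides and ask both people which fractions they kept.

The column is less likely, and you can settle that in a day by injecting a few leftover digests from each batch alternately on the current one. If the gap disappears, rerun them all together. If it persists, it is in the digests. Extra time at −80 °C is unlikely to matter unless the muscles thawed.

Save the three spare muscles until you have those answers. If preparation is still the suspect, pulverize each, split the powder, and have both people process a half their own way, keeping the washes and pellets. Reproducing the gap implicates the protocol, while agreement points back to dissection.

For now, don't pool the batches as interchangeable controls. Each remains valid for treated samples prepared alongside it, and you can combine those comparisons with batch in the model. If your treated samples have no matching controls, prepare new ones with them, because batch correction cannot separate treatment from operator.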